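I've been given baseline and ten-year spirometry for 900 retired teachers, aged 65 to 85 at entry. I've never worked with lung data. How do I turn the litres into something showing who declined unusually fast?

I'd use FEV1, the volume blown out in the first second, and compare each person's loss with that of similar people in your cohort. Subtract follow-up from baseline, divide by the actual years between tests, and multiply by 1,000 to get mL lost per year. Roughly 20 to 50 is ordinary at these ages.

Regress that loss on baseline age, sex and height, and save the standardised residuals. Values above 1.645 mark roughly the fastest 5%. Keep the continuous score for analysis, since two tests give a noisy slope, and repeat for FVC, the total volume exhaled.

If you mean unusually fast given where someone started, add baseline FEV1, which allows for regression to the mean. Leave it out when studying causes such as smoking, where it can introduce bias. For comparison with healthy people, the free Global Lung Function Initiative (GLI) calculator gives z scores for each visit, though its data are sparse over 80 and stop at 95. Its GLI Global equations expect slower decline at these ages than GLI 2012, especially in FVC, so more people will seem to be slipping. It's unclear which better describes healthy ageing, so run both, each across both visits, and report any disagreement. Avoid change in percent predicted, whose meaning shifts with age.

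Before trusting the ranking, plot follow-up against baseline and inspect the extremes for typos and poor blows. Check that equipment and bronchodilator use matched across visits. Also ask how many died or dropped out, because fast decliners are less likely to return, so your results describe the survivors.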